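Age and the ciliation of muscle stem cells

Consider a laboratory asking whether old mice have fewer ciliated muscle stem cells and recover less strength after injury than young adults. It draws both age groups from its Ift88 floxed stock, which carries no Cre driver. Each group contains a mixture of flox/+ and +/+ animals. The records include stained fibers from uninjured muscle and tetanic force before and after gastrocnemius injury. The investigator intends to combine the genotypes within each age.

Before combining Ift88 genotypes, ask whether any animal has actually lost a copy. In flox/+ mice that carry Pax7-CreERT2 and receive tamoxifen, the muscle stem cells are left with one working allele. Limited evidence indicates that this can lower ciliation and impair repair, so including those mice in a reference group can drag down its mean.

This stock has no Cre. The floxed allele remains intact, and both genotypes have two working copies. The investigator can combine them as intended.

For ciliation, score about 20 fibers per mouse, using at least four mice of each age. Identify stem cells by PAX7, and count a cilium only when a detyrosinated tubulin shaft is present, because the base marker FOP persists without one. Calculate one percentage for each mouse. For recovery, divide each animal's postinjury force by its own baseline. Then compare young with old by an ordinary two-sample analysis, treating the mouse as the unit, and report each difference with its confidence interval.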